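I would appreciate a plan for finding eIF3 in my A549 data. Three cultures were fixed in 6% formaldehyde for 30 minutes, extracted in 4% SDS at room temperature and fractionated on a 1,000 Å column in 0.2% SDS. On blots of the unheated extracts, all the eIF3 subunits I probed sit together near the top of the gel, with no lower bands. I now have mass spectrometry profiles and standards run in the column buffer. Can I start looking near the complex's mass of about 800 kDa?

The useful detail is that your eIF3 subunits remain large on an SDS gel, which shows that they are covalently linked in these very extracts. Assembled mass misleads when fixation leaves subunits unjoined and SDS releases them. That is a particular concern for complexes in or facing the mitochondrial matrix, such as the small mitoribosomal subunit and Complex I. Your target is cytosolic and demonstrably crosslinked, so go ahead as you propose.

1. Plot the logarithm of each standard's mass against elution volume and fit the resolving range. Your standards were run in the right buffer, and this column should cover about 8 kDa to 2 MDa.

2. Mark a generous window around 800 kDa. A crosslinked, denatured particle will not migrate exactly like a standard of equal mass.

3. Scale each eIF3 profile to its own maximum and overlay the profiles, keeping the cultures separate. Find the common peak in or near your window, setting aside anything in the void.

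4. Convert that peak's position to apparent mass and divide by each subunit's monomer mass. You should get values comfortably above two, even for the largest subunits.

5. Compute the Pearson correlation for every pair of subunit profiles and take the median. A high median together with the early position supports assigning the peak to eIF3.

6. Confirm that the peak falls in about the same fractions in all three cultures. Report its fraction range, apparent mass, detected subunits and median correlation.

A shoulder toward larger sizes could reflect captured RNA or binding partners, so describe it separately from the main peak. Loosely associated members such as eIF3j may also follow the core less closely. Neither would undermine the assignment, and the data you already have are enough to make it.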